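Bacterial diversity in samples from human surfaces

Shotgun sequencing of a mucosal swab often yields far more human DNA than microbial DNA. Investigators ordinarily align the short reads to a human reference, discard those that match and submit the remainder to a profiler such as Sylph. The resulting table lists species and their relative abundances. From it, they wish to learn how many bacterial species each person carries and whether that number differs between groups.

The stringency of host removal is a major determinant of this number. Bowtie2 in very-sensitive-local mode, with mates aligned independently, can reduce Sylph richness to about a third of its default value, even in previously cleaned data. Familiar checks miss the change. Viral simulations lose almost nothing, and abundance-based distances barely respond to the disappearance of rare species.

The missing species may be genuine organisms whose reads matched human sequence over short stretches, or false calls supported by residual human reads. Neither count is established as correct, so the analysis carries both.

1. Store the input reads with access controls.
2. Filter them against T2T-CHM13 in two ways, by default end-to-end alignment and by `--very-sensitive-local` with mates unpaired. Discard any pair that loses a mate.
3. Profile the outputs identically. Compute each sample's fractional loss, 1 − (sensitive count / default count), and examine Shannon diversity and evenness. This is the central measurement.
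4. Identify repeatedly depleted species with a mixed model in which filter is fixed and sample is random.
5. Inspect estimated average nucleotide identity in surviving species. As a rough guide, a decrease points to removed bacterial reads and an increase to removed human interference. Examine several, as low-GC genomes may be more vulnerable, though the evidence is slight.
6. Investigate important losses by aligning discarded reads to bacterial and human genomes. Dispersed, full-length bacterial matches suggest true loss, while superior human matches suggest an artefact.
7. Present richness and test conclusions under both filters. Compare only samples filtered alike, reprocessing public data as needed.
8. Archive the sensitive version publicly, because default GRCh38 filtering can leave a donor's sex detectable. A clean result from repeating the same alignment cannot prove anonymity.

The expected magnitude rests on nasal samples and Sylph alone, and the roles of the preset and unpaired alignment have not been separated. For stool, long reads or other profilers, compare filters on real samples before assuming a similar loss.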